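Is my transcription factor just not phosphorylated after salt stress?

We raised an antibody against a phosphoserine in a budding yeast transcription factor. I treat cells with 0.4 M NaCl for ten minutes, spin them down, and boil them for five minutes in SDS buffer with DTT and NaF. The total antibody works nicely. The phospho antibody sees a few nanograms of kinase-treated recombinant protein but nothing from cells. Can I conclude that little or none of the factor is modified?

The usual move is to estimate a detection limit from the recombinant lane and then immunoprecipitate for more sensitivity. Both assume that the signal survived extraction. Boiling cells in SDS can remove all detectable phospho signal, NaF notwithstanding, and still give a healthy total band. Your standard was spared that extraction, so it sets no upper bound, and a pulldown could fail for the same reason as your blot.

Instead, stress a single flask, divide it in two, spin at 4°C, and drop both pellets straight into liquid nitrogen. Boil one as you have been doing. To the other, add about 300 µl of ice-cold buffer containing 50 mM Tris pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100, 50 mM NaF, and protease inhibitors. You can use 8 M urea if denaturation is needed. Vortex with 0.5 mm glass beads about three times for a minute each, cooling between rounds, and aim for 5 µg/µl protein.

Add SDS sample buffer to the bead lysate, set half aside unheated, and put the rest at 95°C for five minutes. Load roughly 50 µg from each of the three tubes on the same gel. Probe with both antibodies and use phospho divided by total as a relative measure only.

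If bead lysis rescues the band, your earlier blank reflected sample preparation. Skip heating from now on if only the unheated half shows it. Signal in both halves points to another part of the boiling protocol. With three empty lanes, spike your phosphorylated standard into a pellet before lysis to assess recovery, then explore enrichment or different stress conditions.

Before trusting a rescued band, make sure that a viable site mutant and excess unphosphorylated protein are negative, and that tagging or truncation moves it. Phosphatase sensitivity helps too.

The precedent is just one site with one antibody, the mechanism is unknown, and the heat and spike checks are only suggestions. Native lysis also risks phosphatase activity, so boiling remains sensible wherever it works at least as well.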